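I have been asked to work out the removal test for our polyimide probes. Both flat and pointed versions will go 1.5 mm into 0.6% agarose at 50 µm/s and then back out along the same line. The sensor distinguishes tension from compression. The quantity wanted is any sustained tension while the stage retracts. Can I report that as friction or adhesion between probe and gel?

The flat ends make me pause, because I know where a friction reading goes wrong. On a short insertion into this gel, a flat polyimide end opens a conical crack and takes around ten times the force of a sharp, thin tip, even though less of it gets buried. Putting that rise down to more shaft rubbing would mislead. Labs get differing results there, so anyone explaining an insertion slope should film the crack and check friction on their own rig.

But my quantity is tension during retraction. Any gel compressed ahead of the tip would push the probe out, which registers with the opposite sign. If the stage has to keep pulling, the gel is gripping or sticking to the probe. That holds whichever crack formed on the way in, so the ordinary reading is right, and I need no dye to justify it.

Here is what I will do.

1. I will zero the sensor with the probe clear of the gel and confirm the sign of tension with a small hanging weight.
2. I will insert into fresh gel at the planned depth and speed, keeping any pause at the bottom the same each time.
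3. I will record the whole retraction, continuing until the probe is free so that I can check the zero again.
4. I will average the sustained tension over the same stretch of travel in each run.
5. I will repeat this several times for each tip and give the mean and spread.

My claim will cover removal only, since a small pull would not show that friction was absent during entry. I also have no need to separate rubbing from sticking, because the request groups them together. I will run the test as proposed and report sustained tension as friction or adhesion.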